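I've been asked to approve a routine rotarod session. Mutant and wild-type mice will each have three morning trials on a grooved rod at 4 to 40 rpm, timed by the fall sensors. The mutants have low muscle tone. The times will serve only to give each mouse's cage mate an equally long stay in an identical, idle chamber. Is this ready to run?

I notice a single timer covering more than one behavior, in groups that may divide their time differently. That causes trouble when the total is taken to represent just one of them, since an excess of the other gets mislabeled. On a rotarod, mice with better tone may cling through more passive rotations, fall later and be credited with better coordination.

That extra clinging may well occur here. But the error needs someone to infer an ability from the time, and these times only set how long a companion stays in a chamber. Ninety seconds in the apparatus is ninety seconds, whether spent walking or hanging on. Dividing it into phases couldn't change any companion's allotment.

The plan is ready. We'll time to the fall as usual and give each cage mate the matching duration.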